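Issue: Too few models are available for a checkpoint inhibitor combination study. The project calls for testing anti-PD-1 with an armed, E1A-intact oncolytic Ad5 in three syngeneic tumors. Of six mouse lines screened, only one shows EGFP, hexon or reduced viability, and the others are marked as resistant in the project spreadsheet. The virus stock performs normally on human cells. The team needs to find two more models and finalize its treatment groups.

The missing models may already be among the five rejected lines. Human adenovirus can enter mouse tumor cells and express E1A without going on to produce detectable reporter, hexon or death. Those cells may nevertheless display more MHC I and CD80, and their tumors may respond to treatment. Reclassify the panel by E1A before buying replacements, treating these doses and times as starting points.

1. Expose each line and a permissive human control to 0, 10, 100 and 1,000 PFU per cell. Wash and harvest an extra sample immediately to measure carryover.
2. Run E1A Western blots at 24 and 48 hours. Settle weak bands by RT-qPCR, including a reaction without reverse transcriptase. Viral DNA is no substitute, because particles stuck to the surface also contain it.
3. Restore every line with new E1A to the candidate list. This is the step that matters most. Reject a line only if the highest dose gives no E1A and the human control works.
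4. Follow EGFP, payload, hexon and viability through day four. Questions about lysis, spread or payload action require lines that support those processes.
5. Stain live cells for MHC I and CD80 at roughly 100 PFU per cell while E1A is detectable. Never gate on EGFP. Subtract background from each median, divide treated by mock, and do this in three independent experiments.
6. Before adding anti-PD-1, compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice. Start with five intratumoral doses of 7.5 × 10^8 PFU, and deplete CD8 cells to test immune dependence.

Build the combination study around the tumors you have characterized this way. E1A establishes entry but is not a proven cause of immunity, and the evidence for responses in dark cells is limited to one line and backbone. Each new pairing therefore needs the animal check.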